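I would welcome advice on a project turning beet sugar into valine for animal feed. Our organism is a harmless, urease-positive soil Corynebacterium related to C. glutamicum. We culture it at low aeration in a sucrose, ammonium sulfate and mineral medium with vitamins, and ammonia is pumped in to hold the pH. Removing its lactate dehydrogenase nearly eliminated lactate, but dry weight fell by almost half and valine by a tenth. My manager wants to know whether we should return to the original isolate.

Try urea before deciding. Your mutant makes roughly 60% more valine per gram of cells with little loss of titre, which earns it a place on the shortlist.

In C. glutamicum, a comparable growth loss can largely disappear with urea. Cultures that acidify less are fed less ammonia, and urea also yields CO2 that might help recycle NADH through succinate. The cause is unsettled, and transfer to your species is untested, although its urease makes a trial reasonable.

Set up replicate vessels of each strain in the current medium, with and without 5 g/L filter-sterilised urea as a starting dose. Hold volume, airflow and stirrer speed constant, and keep acid on hand in case pH rises. Follow biomass, sugar, base use, ammonium, acids and amino acids. Do this even if ammonium looks plentiful.

Should growth recover, compare both strains in fed-batch in the supplemented medium, judging titre, yield and volumetric productivity. The lead will probably shrink, and succinate and acetate may increase. Separate additions of equivalent ammonium and bicarbonate can then probe the cause.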